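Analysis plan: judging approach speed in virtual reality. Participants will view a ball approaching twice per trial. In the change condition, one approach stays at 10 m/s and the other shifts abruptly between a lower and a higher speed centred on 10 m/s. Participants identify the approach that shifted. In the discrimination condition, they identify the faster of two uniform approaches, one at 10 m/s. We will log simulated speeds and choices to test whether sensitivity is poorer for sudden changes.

The primary outcomes will be (v_end − 10)/10 for change and (v_test − 10)/10 for discrimination, both in world speed at 80% correct. We will estimate their within-participant ratio with a confidence interval, treating values reliably above 1 as evidence of a cost.

We chose this scale because participants can succeed by comparing how fast the approaches end, a difference of only half the shift. Scoring the entire shift would make equal sensitivity appear roughly 1.4 to 2 times worse, and more if divided by initial speed. Entire-shift thresholds will be labelled secondary.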